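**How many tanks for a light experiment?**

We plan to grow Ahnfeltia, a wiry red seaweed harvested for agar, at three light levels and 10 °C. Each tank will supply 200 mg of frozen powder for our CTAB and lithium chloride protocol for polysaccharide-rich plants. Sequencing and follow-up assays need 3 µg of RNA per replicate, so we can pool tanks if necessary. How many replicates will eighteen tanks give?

**Best answer**

Your count depends on recovery, and your purification has been picked for the tissue's bulk composition. Elaborate cleanup costs some of any fragile molecule, because each incubation allows decay and each transfer leaves a little behind. That cost is worthwhile only if the contaminants would defeat a quicker method.

Agar-producing reds probably carry too few such contaminants to repay it. If Ahnfeltia behaves like Gelidium, CTAB will often leave you below 3 µg, and pooling pairs would needlessly cut six replicates per light level to three.

In Gelidium and Gracilaria relatives, quick guanidine lysis and a silica column recover about four or more times as much RNA, generally more intact. CTAB's advantage lies mainly in phenolic-rich browns, so abundant polysaccharide doesn't justify it. Ahnfeltia belongs to another order, however, so check before fixing the design. Split one batch of powder into three CTAB preps and three preps with a standard plant RNA column kit. Look for at least 3 µg and a 28S/18S ratio of 1.0 or more. If the columns deliver that, keep the tanks separate and plan on six replicates per level.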